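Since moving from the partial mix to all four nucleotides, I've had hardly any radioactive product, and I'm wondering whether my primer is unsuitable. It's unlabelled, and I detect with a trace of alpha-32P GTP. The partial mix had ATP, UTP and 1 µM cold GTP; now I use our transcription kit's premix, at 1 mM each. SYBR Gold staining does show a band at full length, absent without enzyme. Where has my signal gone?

Your signal has been diluted by cold GTP. Going from 1 µM to 1 mM cuts the specific activity about a thousandfold, so very few products now carry a label. The enzyme-dependent, full-length SYBR Gold band suggests that synthesis is working, and nothing here points to a bad primer.

Replace the premix with separate nucleotides. Start with ATP, CTP and UTP at 0.5 mM each and cold GTP at 10 µM, with about 2 to 5 µCi of alpha-32P GTP per 10 µL. Run 1, 10 and 50 µM GTP side by side, and choose the one with the strongest clean full-length band, because too little GTP causes pausing at G additions.

If low GTP leaves a ladder, label for 5 to 10 minutes, then chase with 0.5 mM cold GTP to finish the chains. Keep magnesium a few millimolar above total NTP. Include one no-primer lane to confirm that the band comes from your primer rather than de novo initiation.

If you need 1 mM of each nucleotide, 5′-label the primer or simply quantify with SYBR Gold, as adding enough hot GTP to compensate is impractical. Your existing gel may also show the band after a much longer phosphor screen exposure.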